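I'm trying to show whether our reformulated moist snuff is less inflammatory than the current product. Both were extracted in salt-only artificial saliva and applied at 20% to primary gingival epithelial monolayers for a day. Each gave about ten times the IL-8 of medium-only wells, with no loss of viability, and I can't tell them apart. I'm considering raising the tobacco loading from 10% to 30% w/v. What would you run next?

The shared rise may come largely from your saliva. At 5–20%, salt-only recipes can push IL-8 up with dose in these monolayers, reaching something like 15-fold without harming viability. That could conceal a difference between products. The figure is only a warning from limited evidence, so find your own background first.

1. Titrate tobacco-free saliva at 1, 2.5, 5, 10 and 20% beside medium controls, keeping your usual medium and timing. Measure every marker you intend to report.
2. Read these supernatants undiluted, at 1:5 and at 1:25. Pick dilutions separately for each condition, since blanks may need at least 15-fold extra IL-8 range.
3. Define an acceptable band from control variability before seeing the results. Calculate blank divided by medium, and retain the highest percentage inside the band. This decision matters most.
4. If all levels fall outside, use culture medium for extraction or change models. Do not count on correcting calcium or osmolality, because the mechanism is unknown.
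5. If resources allow, prefer full-thickness tissue with mucin- and enzyme-containing saliva. It is closer to the mouth, and a consistent IL-8 background is not expected, though its ability to distinguish products is untested. Compare 20–100% apical saliva with buffer, adding air-exposed tissues to reveal the effect of liquid. Watch for lower IL-6 and, with undiluted saliva, higher 8-isoprostane.
6. Only then consider heavier loading, and analyse the extract if you do. Nicotine recovery falls as loading rises. Changing to complete saliva may also cost roughly a third of the nitrosamine recovery.
7. Dose both snuffs with identical total saliva in every well. Compare their extract-to-matched-blank ratios, and also give absolute concentrations and the vehicle effect.
8. Add a known inflammatory stimulus to the chosen vehicle, and repeat across donors. Unless that stimulus stands out clearly, similar results for the two snuffs tell you little.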